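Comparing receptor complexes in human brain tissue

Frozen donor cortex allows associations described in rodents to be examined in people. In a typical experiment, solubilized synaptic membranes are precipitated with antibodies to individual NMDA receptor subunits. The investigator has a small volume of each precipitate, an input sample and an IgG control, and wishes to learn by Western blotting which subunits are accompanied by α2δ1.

Budget the material for detection at separate epitopes. An internal α2δ1 antibody can give a strong input band and detect one partner's pool while overlooking another's. A shared association may then appear confined to NR2A, even on denaturing gels with clean controls.

Use one blot for the α2 N terminus and a confirmatory blot for δ1, reserving a third for any internal antibody. Each should carry all reduced eluates, input and control IgG precipitate. Because α2 migrates at 140–150 kDa and δ1 is only about 17 kDa without sugars, use gradient gels and 0.2 µm PVDF. Select secondary reagents that avoid comigrating antibody chains.

Accept a partner when N-terminal and δ1 signals are consistently above the control, regardless of the internal probe. Reserve "no detectable association" for well-captured baits that are negative with every antibody.

This precaution rests on limited rodent evidence. Assess its relevance to human samples by comparing unsaturated internal-to-N-terminal ratios at matched N-terminal intensity. Differing glycosylation might explain unequal ratios, but only restored signal after PNGase F would support that explanation. A size shift merely establishes glycosylation, so digestion cannot replace the second antibody.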